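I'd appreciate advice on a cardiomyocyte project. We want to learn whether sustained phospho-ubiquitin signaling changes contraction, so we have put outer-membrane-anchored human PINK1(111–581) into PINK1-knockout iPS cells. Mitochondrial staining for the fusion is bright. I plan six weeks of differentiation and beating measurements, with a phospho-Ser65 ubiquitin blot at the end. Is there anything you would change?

Move the blot to the beginning, because these cells may lack the signal you want to study. Anchored PINK1 can be abundant yet give no detectable ubiquitin or Parkin phosphorylation, even when depolarized, despite accounts of Parkin recruitment. Activation probably requires arrival through the TOM complex. Your fragment keeps the necessary predicted helix, which starts at Ile111 and packs against the C-terminal extension, but your anchor skips that route.

Set up your fusion at controlled expression beside wild type, kinase-inactive D384A and HSP60-presequence PINK1(111–581). Expose each to vehicle or 10 µM CCCP for three hours initially. Verify depolarization through OPA1 cleavage and import through basal PINK1 cleavage. Then measure mitochondrial PINK1, phospho-Ser228 and phospho-ubiquitin, scaling each to a mitochondrial loading control and to depolarized wild type.

If only wild type and the HSP60 fusion respond, redesign before the long experiment. Experience with anchors is limited and varies among labs, so check in early cardiomyocytes too. If yours responds, titrate it and compare phosphorylation with Parkin recruitment.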